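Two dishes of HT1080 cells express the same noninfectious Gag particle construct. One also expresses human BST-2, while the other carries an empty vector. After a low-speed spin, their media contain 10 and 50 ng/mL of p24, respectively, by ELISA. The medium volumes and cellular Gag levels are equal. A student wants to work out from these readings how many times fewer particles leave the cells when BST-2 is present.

Each reading T sums particle antigen P and free antigen. Tethering lowers P but may spare free antigen, which then dominates. Defining f = P/T gives P = fT, so:

P(vector)/P(BST-2) = 5 × f(vector)/f(BST-2).

If restriction lowers f, the particle ratio exceeds five, making five a probable lower bound. This is how 5–8-fold can become roughly 20–40-fold.

Reports conflict, so measure both fractions. Centrifuge equal volumes at 23,000 g for three hours, verify that pellet and supernatant account for the input, and divide pellet antigen by input antigen.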